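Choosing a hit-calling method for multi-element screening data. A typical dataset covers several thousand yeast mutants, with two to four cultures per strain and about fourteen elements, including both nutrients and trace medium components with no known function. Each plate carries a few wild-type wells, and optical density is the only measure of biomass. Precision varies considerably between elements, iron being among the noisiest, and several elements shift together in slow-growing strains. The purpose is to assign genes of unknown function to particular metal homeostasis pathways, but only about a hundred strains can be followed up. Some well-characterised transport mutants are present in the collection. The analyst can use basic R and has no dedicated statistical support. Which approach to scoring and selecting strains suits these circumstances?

Use robust z-scores for each element, corrected for growth, then choose among the hits by their resemblance to known mutants.

Log-transform the OD-normalised concentrations and subtract each plate's median, which is steadier than a few wild-type wells unless the plate is rich in related mutants. Regress each element on harvest OD with loess and keep the residuals. Average these per strain, then divide by the mad() of strains with the same replicate count. This stops noisy iron from dominating.

Start with an absolute z above 3.5 and replicates agreeing in direction, and tune the cutoff by recovery of known transport mutants. Harvest OD captures growth imperfectly, so also demote hits that correlate strongly with the average slow-grower profile.

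Keep changes confined to nonessential elements. In budding yeast, impaired iron uptake can raise molybdenum while iron looks normal, so count high Mo, low Fe or low Cu as iron pathway candidates. The Mo signal may depend on conditions, so check it in your fet3, ftr1 and ctr1 strains.

Allocate about 60 places to unknown genes whose profiles correlate with known mutants, spread across pathways, 25 to strong or unusual changes in any element, and 15 to controls and borderline iron hits. Regrow them at matched density before assigning functions, and check whether each deletion overlaps or adjoins a known metal gene. Test Mo hits under iron chelation and on glycerol with and without added iron or copper, since mitochondrial defects also raise Mo, often with low K and Mn.

If replicate scatter differs greatly between strains, limma's moderated tests are a manageable upgrade. Mahalanobis distance is better for subtle shifts across several elements, but tends to reward sick strains and bad wells.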